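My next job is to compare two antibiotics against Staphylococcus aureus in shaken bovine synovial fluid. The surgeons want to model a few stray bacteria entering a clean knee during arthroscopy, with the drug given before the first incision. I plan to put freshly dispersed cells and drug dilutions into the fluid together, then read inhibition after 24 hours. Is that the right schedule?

Waiting would matter if I were modelling established infection. Left shaking in joint fluid, S. aureus develops microscopic aggregates and then visible clumps, and in bovine fluid late dosing typically takes severalfold more drug. Labs see different results, so that job would mean checking my own culture and testing both sizes.

Here, though, the antibiotic is in the knee before the bacteria arrive. They get no untreated hours in which to aggregate or change growth state. Dosing at inoculation reproduces that, so I'll run the plates as planned.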